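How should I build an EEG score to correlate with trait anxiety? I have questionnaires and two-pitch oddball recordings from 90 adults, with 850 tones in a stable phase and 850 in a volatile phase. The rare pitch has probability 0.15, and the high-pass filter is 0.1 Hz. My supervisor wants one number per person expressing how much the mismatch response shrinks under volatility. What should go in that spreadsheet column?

Best answer: The usual first move is to keep tones preceded by five identical ones and subtract the two difference waves. You would have about 55 trials per cell, enough for a handsome mismatch negativity. Your score, however, combines four averages that still contain drift. Its standard error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and each n is a cell count. That noise pulls any anxiety correlation towards zero.

Lower the requirement to two identical predecessors throughout. Every pitch change meeting it is a deviant, and the third tone in each run is a standard. Expect nearly twice the trials and almost 30% less error.

Using a prespecified central window near 200 ms, enter (deviant − standard) in the stable phase minus (deviant − standard) in the volatile phase.

Declare that score primary, then check it against five-predecessor and run-length-matched versions. The advice rests on group effects in young men, so also examine split-half reliability before interpreting a null correlation.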